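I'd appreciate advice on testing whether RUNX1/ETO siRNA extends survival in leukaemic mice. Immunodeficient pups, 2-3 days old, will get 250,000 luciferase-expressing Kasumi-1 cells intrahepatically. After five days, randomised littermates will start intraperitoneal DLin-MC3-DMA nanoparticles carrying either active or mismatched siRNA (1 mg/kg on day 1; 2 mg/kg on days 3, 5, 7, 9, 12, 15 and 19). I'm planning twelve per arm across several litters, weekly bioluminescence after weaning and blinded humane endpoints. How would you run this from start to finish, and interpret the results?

Let's follow the cells first. Some leak from the liver or die, while the rest engraft and spread. Those losses precede randomisation, so they add scatter without favouring either arm.

The siRNA drains from the peritoneum into blood. Much ends up in liver or is degraded in endosomes, and a small fraction reaches leukaemic cytoplasm. Poor delivery could explain a null result, so we'd check knockdown in a few additional mice.

Could handling or lipid stunt the pups? Both arms share mothers, injections and lipid dose. To distort survival, harm would have to be sequence-specific or severe enough to trigger early endpoints, and neither is likely at 1 to 2 mg/kg.

So we proceed as planned. We mark pups, randomise within litters, dose by current weight from about one week old, and return them warm to the dam. We wean at about three weeks, finish dosing, image weekly at a fixed interval after luciferin, and confirm leukaemia at each blinded endpoint. We compare survival by a litter-stratified log-rank test. Lower bioluminescence with longer survival would show that the active siRNA restrains this leukaemia, and later relapse would fit surviving cells regrowing once dosing stops.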